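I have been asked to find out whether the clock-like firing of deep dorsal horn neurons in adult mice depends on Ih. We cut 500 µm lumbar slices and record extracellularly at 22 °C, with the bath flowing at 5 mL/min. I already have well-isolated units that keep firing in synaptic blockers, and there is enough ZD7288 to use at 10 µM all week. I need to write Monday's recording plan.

I should allow 90 minutes in ZD7288 and count spikes in the last five. In tissue this thick and cool, nearly complete block can take 70–90 minutes, so a 15-minute application could make dependent cells look resistant. That timing rests on little evidence, so I will first voltage-clamp a few neurons at matching depth, temperature and flow. I will plot the fraction of Ih blocked, 1 − I(t)/I(baseline), and set my final exposure where it levels off near completion. Steady firing cannot tell me this, because cells can fire through partial block.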